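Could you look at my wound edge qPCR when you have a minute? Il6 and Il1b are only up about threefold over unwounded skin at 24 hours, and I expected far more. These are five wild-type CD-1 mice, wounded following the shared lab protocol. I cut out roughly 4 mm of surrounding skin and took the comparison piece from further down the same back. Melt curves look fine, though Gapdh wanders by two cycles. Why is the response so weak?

My best bet is dilution. Il6 and Il1b are concentrated within about a millimetre of the edge at 24 hours, so a 4 mm rim is mostly quiet skin. Take a 1 mm rim using a punch 2 mm wider than the wound, keep the wound bed and clot, where many neutrophils sit, and freeze immediately.

Your baseline may also be raised, since clipping, depilatory cream and nearby wounding can all inflame skin on the same back. Use unwounded mice prepared identically, ideally removing hair two or three days ahead.

Gapdh needs attention too, because two cycles could mean a fourfold error. If it is consistently lower in Ct in wounds at equal RNA input, normalisation is hiding induction. If it wanders randomly, check RNA integrity and loading. Either way, try Tbp, Hprt and Rplp0 and use the geometric mean of the steadiest two.

Before using more mice, look at the raw cytokine Cts. Quiet skin usually comes up around 30 or later, so controls in the mid twenties suggest inflammation or genomic DNA, which a no-RT control will reveal. Late Cts in both samples favour dilution. If a narrow rim still gives little, add a 6 hour harvest, when Il6 should be high, and check the primers on a dilution series of cDNA from LPS-treated macrophages. Failing that, see whether the shared protocol includes bupivacaine at the wound site, which might dampen early cytokines. That effect is uncertain, so check it against saline, with other pain relief in both groups.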